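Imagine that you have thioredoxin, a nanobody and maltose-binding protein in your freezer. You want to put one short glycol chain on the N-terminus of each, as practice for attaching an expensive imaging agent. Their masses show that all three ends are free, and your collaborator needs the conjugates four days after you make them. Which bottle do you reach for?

Most of you would take a 2-pyridinecarboxaldehyde, a 2-PCA, try it on thioredoxin and then use it for everything. It is a good candidate, but change the protein and you may change the yield, the site and how long the label stays.

So draw a grid. Your three proteins are the rows. The columns are a couple of 2-PCAs, a triazolecarbaldehyde and an oxazoline. Give each tube 50 micromolar protein and 100 equivalents in pH 7.5 phosphate, and allow 23 hours at 37 degrees. Look at the masses, dialyze for a day at four degrees, and look again.

Is a second chain still attached? Then doubt your one-chain peak as well. A 2-PCA can hold on somewhere that is neither the terminus nor a lysine, and we don't yet know how commonly. Digest and sequence by tandem mass spectrometry, or move to another column.

Finally, keep dialyzing for those four days at your collaborator's temperatures. In each row, circle whatever leaves the most single label in the right place, and retest it with the imaging agent.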